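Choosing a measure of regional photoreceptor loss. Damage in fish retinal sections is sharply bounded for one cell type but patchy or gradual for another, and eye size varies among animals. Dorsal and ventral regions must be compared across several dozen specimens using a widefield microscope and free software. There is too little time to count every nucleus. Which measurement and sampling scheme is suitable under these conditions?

Use cells per 100 µm of retinal length, counted in systematically spaced windows and expressed as a percentage of matching control positions. This handles sharp, patchy and gradual loss alike.

1. Take three nonadjacent dorsoventral sections per fish at matched anterior, central and posterior levels, at constant thickness. Stain with DAPI and cell type markers, and tile at 20x.
2. In Fiji, trace the outer retina from margin to margin with a segmented line, excluding the marginal growth zone, and divide it at half its length. Record the optic nerve only as a reference. In zebrafish it lies in the ventral half, so splitting there labels central damage as dorsal and can reverse the comparison.
3. Place 100 µm windows at 10, 30, 50, 70 and 90% of the way from the midpoint to each margin, so that positions scale with eye size. Don't move them to catch damage.
4. Count labelled cones on coded images. For crowded rod nuclei, average the number of rows at three fixed points per window.
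5. For the sharply bounded cell type, also record the percentage of each half lacking cells. This is faster and can replace counting if loss is all or nothing.
6. Average to one dorsal and one ventral value per fish for each cell type, and analyse them as pairs.

Check the scheme against full counts on about five sections first. If it misses patches or a narrow central band, use more, narrower windows. Thresholded marker area is a quicker alternative when staining is even, but debris and widefield haze can disguise loss.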